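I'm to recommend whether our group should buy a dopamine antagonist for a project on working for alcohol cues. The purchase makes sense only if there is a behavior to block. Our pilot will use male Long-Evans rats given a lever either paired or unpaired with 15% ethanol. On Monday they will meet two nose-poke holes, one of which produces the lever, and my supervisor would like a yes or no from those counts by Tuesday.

Tuesday's answer could kill a sound project. In this preparation the first test can come up empty, brief habituation or not. The preference belongs only to sign-trackers, the rats that engage the lever in training, and surfaces on just some later days.

Food cues commonly show it immediately, and labs' results vary, so I need our own time course before anyone schedules injections. I'll test Monday through Thursday and chart active minus inactive pokes per group and day, with confidence intervals and sign-trackers apart. I'll fix the comparisons now, correct for their number, and make my recommendation on Friday.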